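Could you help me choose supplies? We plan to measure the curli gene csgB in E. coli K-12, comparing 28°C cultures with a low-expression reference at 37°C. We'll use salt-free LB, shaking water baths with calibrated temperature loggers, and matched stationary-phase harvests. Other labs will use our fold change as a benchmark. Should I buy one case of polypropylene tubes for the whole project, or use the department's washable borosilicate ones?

Most people would worry first about temperature drift, but your loggers will reveal any.

I'd think harder about basing a public benchmark on a single production run. Goods with the same description can differ in ways that nobody measures, and sticking to one batch makes its quirks look like reproducible biology. In toxicology, an overstrength pack of pesticide exaggerates toxicity in every repeat, until someone assays it against an independent standard.

Your case of tubes could be such a pack. If it raised expression at 37°C, you would publish a precise but shrunken fold change, and other labs might blame their strains for disagreeing.

I don't know that csgB responds this way. However, vapA in Rhodococcus equi, which should stay off at 30°C, gives about seventy times more mRNA in certain plastic tubes than in glass. Other lots of the same product can do nothing. Surface properties seem responsible, but the mechanism is unknown, so there is no ingredient to assay, and the test has to use cells.

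I would take the borosilicate, for starters too, and name it in your methods. If washing becomes a burden, divide a starter among several glass tubes and several from the candidate plastic lot. Grow them at 37°C with identical fill and shaking, and switch only if csgB levels agree within replicate variation. Record the lot number, and repeat the comparison for each new one.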